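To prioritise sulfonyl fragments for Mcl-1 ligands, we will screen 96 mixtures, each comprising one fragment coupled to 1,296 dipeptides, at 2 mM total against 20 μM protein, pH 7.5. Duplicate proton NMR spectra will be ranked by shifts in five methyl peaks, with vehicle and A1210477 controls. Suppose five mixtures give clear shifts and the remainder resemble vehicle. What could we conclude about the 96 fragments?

My first concern is dilution. Each compound is present at about 1.5 µM against 20 µM protein, so even an extremely tight binder could occupy only about 8% of the sites by itself. A lone active compound could easily be missed.

But the thing being ranked is the fragment, and all 1,296 members of a mixture carry it. The protein's peaks respond to their combined occupancy, so a fragment that anchors binding is effectively present at up to 2 mM. An average dissociation constant of 2 mM would give roughly half occupancy, and even 10 mM would give about 17%. If only a few dozen dipeptides were compatible, they would still total roughly 50 µM, enough for substantial occupancy at affinities of tens of micromolar. Dilution therefore hides fragments that work only with rare partners, while broadly useful anchors should show up.

I also wonder whether 2 mM material could shift peaks through pH changes, aggregation or binding by the dipeptides themselves. The 91 quiet mixtures share the same dipeptides and nominal loading, which argues strongly against a general effect. A problem peculiar to one mixture remains possible, but selective shifts in pocket methyls that A1210477 also perturbs, without widespread signal loss, would make that unlikely.

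I would conclude that the five fragments are the best-supported anchors for Mcl-1 in this scaffold and should be prioritised. The other 91 probably provide little binding across their dipeptide sets at the monitored site, although I could not exclude an exceptional individual compound among them. I would treat the order within the five as approximate, because shift size depends on binding geometry and aromatic ring currents as well as occupancy. The next step is to deconvolute those five mixtures and titrate individual compounds.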